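Mix equal numbers of cells from several Vibrio species, amplify their hsp60 gene, and the reads come back unequal. Some species swell and others dwindle, possibly because gene copy number and primer affinity differ. You discover this by sending a counted mixture through the whole procedure.

Now consider single-cell assays that use several probes for each RNA. Probes aimed at one transcript can give wildly different counts, perhaps through differences in binding or access, so a gene with poor probes seems quiet. In each case, the method recovers some sequences better than others, and collecting more data repeats its preferences.

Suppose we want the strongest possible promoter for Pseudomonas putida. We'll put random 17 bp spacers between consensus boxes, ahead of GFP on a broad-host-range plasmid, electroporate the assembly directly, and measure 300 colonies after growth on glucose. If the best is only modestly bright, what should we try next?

Notice that we too have processed a mixture before looking at it. Growing colonies is our amplification, and a promoter that harms its cell is our dwindling species. We could abandon an excellent design because its best members never reached the plate. And while an undercounted species may be corrected by calibration, no multiplier supplies the brightness of a clone we never had.

In E. coli, near-optimal libraries can lose most variants before colonies appear. Survivors show a false ceiling and are enriched for motifs that dampen transcription. Weakening translation need not prevent this, so transcription or the transcript is probably responsible. For Pseudomonas that is a suspicion, and testing it comes next. Rebuild the library alongside one with a suboptimal spacer length and one with no boxes, using equal DNA, one batch of cells and replicate assemblies. Divide library yield by control yield, and sequence several dozen clones from each. Selection should show as a deficit beyond replicate scatter, with motifs commoner than in the promoterless set.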